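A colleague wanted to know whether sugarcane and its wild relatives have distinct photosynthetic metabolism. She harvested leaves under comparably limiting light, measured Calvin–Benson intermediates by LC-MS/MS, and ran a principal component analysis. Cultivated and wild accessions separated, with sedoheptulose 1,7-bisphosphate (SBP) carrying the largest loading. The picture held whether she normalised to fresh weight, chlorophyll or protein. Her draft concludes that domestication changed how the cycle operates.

The conclusion leans on the metabolite that most needs checking. Much of the apparent SBP in cassava, and most of it in maize, fails to label in ¹³CO₂. That portion is either SBP held outside the cycle or another compound that matches it in the instrument, and standards cannot uncover it. If sugarcane has such a signal, the accessions could separate for reasons unrelated to photosynthesis. Agreement among normalisations is no reassurance, because each merely rescales the same peak.

She should delete SBP and every ratio containing it, then rerun the analysis. Any carbon shares need recalculating without SBP in the denominator. If the groups still separate, she can report that their profiles differ.

If they merge, the claim must wait for labelling. She would feed each accession ¹³CO₂ under growth conditions, sample over an hour, and confirm that the other intermediates label well. Multiplying total SBP by one minus its unlabelled fraction at the plateau, corrected for natural abundance, then estimates the active amount. A factor borrowed from maize cannot replace this measurement.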